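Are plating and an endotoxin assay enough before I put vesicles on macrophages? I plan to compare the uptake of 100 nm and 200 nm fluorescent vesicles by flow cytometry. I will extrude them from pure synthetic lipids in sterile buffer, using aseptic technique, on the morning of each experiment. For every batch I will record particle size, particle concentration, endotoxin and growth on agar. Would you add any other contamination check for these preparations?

Best answer: Those checks are enough for your preparations, because of what you are making them from.

Vesicles need an extra check when they are harvested from a living culture, such as gut worms kept in medium. Those cultures can carry mycoplasma, which seldom grow on ordinary agar, give no signal in an endotoxin assay and follow the vesicles through purification. That is why someone collecting from adult Ascaris suum would put ciprofloxacin in the medium, run a mycoplasma assay on every day's collection and hold back any positives.

Your vesicles are liposomes, assembled that morning from pure lipids and sterile buffer. No animal, cell or serum is involved to introduce mycoplasma or feed them. Testing each batch for them would add little, and an antibiotic would just be one more substance reaching your macrophages. The macrophages themselves should stay on your lab's normal cell culture screening schedule.

Make the liposomes as planned, keep the plating and endotoxin measurements, and run your uptake comparison.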